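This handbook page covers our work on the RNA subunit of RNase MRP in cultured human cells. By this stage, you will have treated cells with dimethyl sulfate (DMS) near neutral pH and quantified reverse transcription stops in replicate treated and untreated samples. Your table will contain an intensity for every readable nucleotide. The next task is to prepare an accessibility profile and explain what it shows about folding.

1. Report reproducible U stops above background, because they may mark pseudouridine, which appears more DMS-reactive than uridine.
2. Mask U and G only in folding restraints, so the profile retains this clue.
3. Before proposing a structural cause, treat DMS-free RNA with the carbodiimide CMCT, then alkali, which leaves adducts on pseudouridine. Stops absent from a no-CMCT control support modification.
4. Verify each site, since evidence is sparse and laboratories report mixed results. Label untested sites as possible pseudouridines, noting that local environment could also explain them.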